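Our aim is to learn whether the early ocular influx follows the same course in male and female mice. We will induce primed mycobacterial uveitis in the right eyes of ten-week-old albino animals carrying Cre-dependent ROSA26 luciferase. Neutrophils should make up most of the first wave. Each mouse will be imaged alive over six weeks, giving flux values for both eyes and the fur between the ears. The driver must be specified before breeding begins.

**Reporter.** All imaging animals will carry LysM-Cre. S100A8-Cre would match the dominant cell, but it fails to separate inflamed from fellow eyes reliably in live mice in this model, and could leave us with no curve for either sex. Normalizing the data does not repair that failure.

**Controls and acquisition.** Left eyes will remain uninjected. Primed shams of each sex will receive 1 µl of intravitreal PBS to reveal asymmetry unrelated to uveitis. Sessions will fall at baseline, day 2, day 7 and weekly thereafter, with three exposures of three minutes beginning ten minutes after luciferin.

**Endpoint.** For each mouse we will calculate right eye/fur minus left eye/fur, a practical correction with no demonstrated advantage over others. The primary comparison will be between sexes on day 2, near the expected peak, allowing for baseline and sham differences.

**Interpretation.** We expect modest contrast that is gone by roughly week five, while mild uveitis continues. We will describe the curves as relative myeloid signal and measure neutrophil proportions by Ly6G flow cytometry in separate animals.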